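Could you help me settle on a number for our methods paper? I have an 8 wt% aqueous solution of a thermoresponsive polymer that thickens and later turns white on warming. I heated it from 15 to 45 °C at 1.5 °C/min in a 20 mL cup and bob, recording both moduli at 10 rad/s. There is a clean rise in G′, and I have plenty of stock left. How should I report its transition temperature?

Most people quote the rise as gelation and assume that quick heating has pushed it slightly high. Both assumptions can fail. The rise may mark association ahead of gelling and clouding, and a large fixture can place it too low, possibly because the sensor warms later than the liquid.

I would spend your spare stock as follows.

1. Ramp fresh portions at 0.2, 0.5, 1 and 2 °C/min, and plot the onsets against rate to see which way they shift.
2. Quote only the value on which the slow runs agree. If the slowest two disagree, go slower.
3. Compare the display with an immersed thermocouple. Experience varies between labs and the sensor explanation is unproven, so your instrument needs its own check.
4. Repeat a slow ramp at 1 and 30 rad/s. If the rise stays in place, report it as the pre-gel onset, stating the fixture and rate.
5. If the paper also needs a gel point, use isothermal sweeps to find where tan δ no longer varies with frequency.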